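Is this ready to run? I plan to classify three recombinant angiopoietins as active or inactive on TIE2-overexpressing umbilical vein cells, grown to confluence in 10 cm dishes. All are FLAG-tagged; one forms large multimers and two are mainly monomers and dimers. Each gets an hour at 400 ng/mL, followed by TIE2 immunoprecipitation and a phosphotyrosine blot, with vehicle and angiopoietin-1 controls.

Best answer: Your band adds up receptor from every location in the cell, and a sum can sit nearly still while one of its terms moves sharply. Worm researchers meet this when total body bending hides a rise in undulation because turning falls at the same time.

You don't even need an opposing change. Your two smaller ligands may switch on only specks of TIE2 at cell-cell junctions, which the unchanged majority would probably drown out. For illustration, quadrupling a tenth of the baseline signal lifts the band just 1.3-fold. You might file two weak agonists as inactive.

So add a junctional measurement before you start. Treat confluent coverslips in parallel, including angiopoietin-2, which recruits receptor with little activation. Co-stain phospho-Tyr992 and total TIE2, and image at identical, unsaturated settings. Draw junction outlines on the total channel and take the background-subtracted phospho/total ratio inside them. Any ligand that reproducibly beats vehicle over three or more experiments counts as active, with the blot describing its overall strength.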